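A Rorc lineage reporter is meant to count mouse innate lymphoid cells, once anything displaying a T cell receptor has been excluded. But T cells carry the reporter too, and those showing little receptor slip through, inflating the count until a further marker, CD5, exposes them. A gate collects whatever meets its rule, whichever cell it was named for.

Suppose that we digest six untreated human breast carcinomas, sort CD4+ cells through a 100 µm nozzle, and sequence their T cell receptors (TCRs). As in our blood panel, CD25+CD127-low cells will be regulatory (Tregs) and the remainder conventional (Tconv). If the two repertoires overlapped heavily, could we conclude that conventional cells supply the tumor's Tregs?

Here too a marker rule alone confers identity, and it was established in another tissue. Such rules admit cells that their validation never met, whose properties are then credited to the intended type. The Tconv tube corresponds to the lymphoid gate, and CD25+CD127+ cells to the stray T cells.

In breast tumors these cells can resemble activated Tregs and take part in much of the clone sharing, although the evidence comes from few patients. Heavy overlap could therefore be sharing between two Treg-like populations. Unlike the stray T cells, they should be kept, since they may be an intermediate.

1. Sort CD25-negative, CD25+CD127-low and CD25+CD127+ cells separately.
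2. Compare FOXP3, CCR8, LAYN and CTLA4 across all three in each tumor.
3. Report all three pairwise overlaps per patient, without inferring a direction of conversion.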